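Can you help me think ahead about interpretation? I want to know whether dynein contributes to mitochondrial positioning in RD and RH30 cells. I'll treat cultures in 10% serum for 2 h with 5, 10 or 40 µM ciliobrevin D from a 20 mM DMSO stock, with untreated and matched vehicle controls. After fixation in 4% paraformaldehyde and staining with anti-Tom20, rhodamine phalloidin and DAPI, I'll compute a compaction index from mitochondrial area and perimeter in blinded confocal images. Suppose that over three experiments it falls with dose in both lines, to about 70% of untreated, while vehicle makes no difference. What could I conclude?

The natural reading is that dynein helps keep mitochondria gathered near the nucleus. It carries them towards microtubule minus ends at the cell centre, so inhibiting it leaves outward transport less opposed and lets the network spread. A dose-dependent fall in compaction, in two lines and with no vehicle effect, is what that predicts.

The alternative worth weighing is that the drug is killing the cells, since dying cells can fragment their mitochondria, which adds perimeter and could lower your index. For that to explain a 30% fall in the mean, a substantial share of the cells in both lines would have to be dying within two hours. That is unlikely under these conditions. Your 5 to 40 µM range is within ordinary use for acute dynein inhibition, the exposure is short, and the cells remain in 10% serum. The top dose brings only 0.2% DMSO, which your vehicle control covers. Dying cells also tend to retract and round up, crowding their mitochondria together and pushing the index upward. And injury on that scale would be hard to miss in the images you are already collecting, because phalloidin would show collapsed or blebbing cells and DAPI would show condensed nuclei. Nothing you describe points that way, so I would not treat cell death as a serious competing explanation.

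You could conclude that ciliobrevin D makes the mitochondrial network less compact in a dose-dependent manner in both RD and RH30 cells, supporting a contribution of dynein to perinuclear positioning. Two hours is ample for transport to rearrange mitochondria, so the result also suggests that the cluster needs continuing inward transport to maintain it. Describe this as pharmacological evidence, and report the effect as a roughly 30% reduction in the index, which does not translate directly into the fraction of positioning that dynein provides.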